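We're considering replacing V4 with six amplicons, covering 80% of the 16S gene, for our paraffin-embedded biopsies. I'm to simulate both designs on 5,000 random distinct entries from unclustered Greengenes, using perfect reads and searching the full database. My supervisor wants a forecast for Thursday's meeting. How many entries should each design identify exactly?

I'm being asked for an all-or-nothing score based on a partial view. In a densely populated catalogue, such a score improves much more slowly than the view does. Extra information can cut a hundred candidates to two, and the item still counts as unidentified, because its closest neighbour differs somewhere out of sight.

For me, out of sight means the fifth of the gene outside our reads, and Greengenes without clustering is very densely populated. Forecasting 4,000 from the coverage would be far too hopeful, and would make a correct simulation look broken.

I should expect about 40% to be unique with six regions and about 20% with V4, so roughly 2,000 and 1,000 entries. Most will stay tied, though in far smaller groups. Different primers could shift these figures, and shorter reads would lower them.

To firm up the forecast, I'll run both designs through in silico PCR on the whole database, allowing two mismatches per primer, trim to the bases we read, and count entries that amplify and have no match. I'll present group sizes beside those counts, so that nobody takes a big fall in ambiguity to mean that the ties have gone.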